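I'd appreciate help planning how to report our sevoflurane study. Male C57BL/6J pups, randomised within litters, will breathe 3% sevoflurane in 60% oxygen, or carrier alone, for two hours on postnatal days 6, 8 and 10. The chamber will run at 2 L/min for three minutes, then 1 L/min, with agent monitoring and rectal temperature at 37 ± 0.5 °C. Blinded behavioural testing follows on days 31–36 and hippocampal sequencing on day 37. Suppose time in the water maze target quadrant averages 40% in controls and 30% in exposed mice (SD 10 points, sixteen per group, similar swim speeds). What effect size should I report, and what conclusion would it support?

A 10-point difference divided by an SD of 10 gives a standardised effect of 1.0. With sixteen per group, the standard error is 3.5 points, so t(30) is about 2.8 and p about 0.008. Include litter as a block in the final analysis. Similar swim speeds argue against a motor explanation, and chance performance is 25%.

Could depressed breathing explain the deficit? Hypoxic injury would require severe hypoventilation on 60% oxygen, which is unlikely in warmed pups at roughly one minimum alveolar concentration. The flow also far exceeds their ventilation, making rebreathing negligible. Some carbon dioxide retention is likely, but it is part of the spontaneously breathing anaesthesia you are testing. It bears on mechanism and leaves the comparison valid.

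Report a reduction of 10 percentage points (95% CI about 3 to 17), with Cohen's d = 1.0 (roughly 0.3 to 1.7). This supports the conclusion that repeated neonatal sevoflurane anaesthesia under this regimen impairs spatial memory in juvenile male mice.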